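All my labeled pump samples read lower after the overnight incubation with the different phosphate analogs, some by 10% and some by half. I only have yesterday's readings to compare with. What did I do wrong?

Possibly nothing. Different analogs can give different fluorescence levels, but yesterday's readings cannot separate that from overnight changes, and a loss of half makes me suspect an artifact.

First resuspend the samples gently and reread them at yesterday's temperature and settings, since membranes settle. Then check each pH, because aluminum and beryllium salts are acidic and dim fluorescein-type labels. If they remain low, dissolve equal aliquots in 1% SDS at pH 8 alongside fresh labeled stock. Matching readings point to conformation, pH, reversible quenching or aggregation, while persistent deficits suggest bleaching or protein stuck to the tubes.

If your label is FITC and the dimmest samples contain aluminum fluoride, suspect nonspecific quenching. Test that mixture on denatured labeled pump at matched pH.

Next time, include a no-analog control and a dye standard, and keep everything dark in low-binding tubes. Try 30 to 60 minutes of incubation, which is often enough.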